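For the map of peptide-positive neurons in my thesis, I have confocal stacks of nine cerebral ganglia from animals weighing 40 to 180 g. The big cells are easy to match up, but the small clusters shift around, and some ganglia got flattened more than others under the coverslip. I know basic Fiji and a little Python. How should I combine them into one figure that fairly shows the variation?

I would plot all nine ganglia on one outline, aligned by the big identified cells. Work in 2D, because uneven flattening makes depth unreliable.

1. In Fiji, check the calibration and mark every positive soma, plus six to ten well-spread landmarks such as big cells and nerve roots. Export coordinates with animal, side, cluster and dorsal or ventral surface.
2. In Python, align the landmarks using scikit-image's SimilarityTransform, average them into a template, then realign each ganglion to it. Apply the same transforms to the somata. Don't use the small clusters as landmarks, since that erases their variation.
3. Leave out each landmark in turn and measure its prediction error. Cluster shifts of similar size may just be alignment noise. If flattened specimens fit badly, try an affine transform for all nine.
4. Draw dorsal and ventral panels, with big cells at their mean positions and cluster centroids as one dot per animal, colored by body mass.
5. Label each cluster with its occurrence, such as 7 of 9, and median cell count and range. Add a representative projection with a scale bar, and plot counts against mass.

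If landmarks are too sparse, show nine small tracings at the same scale beside a summary schematic. For future mounts, coverslip spacers will prevent most flattening.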